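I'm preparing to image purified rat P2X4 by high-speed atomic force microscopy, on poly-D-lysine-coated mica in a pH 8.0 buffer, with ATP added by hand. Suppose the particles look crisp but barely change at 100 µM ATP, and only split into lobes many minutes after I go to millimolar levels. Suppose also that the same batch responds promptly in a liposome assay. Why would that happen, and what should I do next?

Move to KCl-treated, uncoated mica at pH 7.4, and deliver the ATP by uncaging. Rat P2X4 on poly-D-lysine can need minutes and high doses for shape changes that take seconds under other conditions, although the delay and dose are only roughly known. It also responds faster, and to less ATP, in supported bilayers at pH 7.4.

The reason is unsettled. Tight attachment might restrain the subunits, or the positive coating might attract ATP. Your higher pH and ordinary ATP addition could also explain much of the gap. The plan below changes surface, buffer and delivery together, so it shows the fast response without identifying the cause.

1. Cover uncoated mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, and leave it at room temperature for 30 minutes.
2. Adsorb the channel in 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl, and image in that buffer. Keep calcium out to see wide separation of the lobes.
3. Introduce 200 µM caged ATP and film the resting particles.
4. Apply UV without stopping the scan, and look for the change within seconds.
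5. Illuminate a separate sample without caged ATP as your control.
6. Be prepared for many particles to move. One way to cope with blur is to collect two frames per second and average ten particles of similar orientation at each time point.
7. Check the result in single particles and in averages with no symmetry applied. Forcing symmetry or keeping only lobed particles can overstate it.

If you need to know whether the coating itself is responsible, run this batch on both surfaces with the same buffer, dose, delivery and scanning, plus controls without ATP, and judge both against your liposome assay. For the channel's dynamics, keep the batch and take your measurements on uncoated mica.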